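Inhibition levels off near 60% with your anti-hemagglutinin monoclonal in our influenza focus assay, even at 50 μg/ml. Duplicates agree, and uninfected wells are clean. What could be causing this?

Most likely the antibody is limiting spread while some initially infected cells still count as foci, especially if it targets the stem. In order, I would check these possibilities:

1. Tiny foci are being counted. Inspect the plateau wells, and if they contain mostly single cells, recount all wells with a fixed minimum of five infected cells per focus, or measure stained area. Keep antibody in the overlay at full concentration, since a stem antibody can look much weaker if removed with the inoculum.
2. The inoculum is too high or aggregated. Clarify the stock and retest with fivefold less virus, keeping counts usable.
3. The stock contains a less sensitive subpopulation. Normal-sized surviving foci despite antibody in the overlay suggest this, so try an earlier passage and sequence the stock's HA.

Run a known neutralizer alongside. If it reaches 100% and the plateau persists, incomplete neutralization may be real for this strain, so report maximum inhibition with the curve midpoint.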